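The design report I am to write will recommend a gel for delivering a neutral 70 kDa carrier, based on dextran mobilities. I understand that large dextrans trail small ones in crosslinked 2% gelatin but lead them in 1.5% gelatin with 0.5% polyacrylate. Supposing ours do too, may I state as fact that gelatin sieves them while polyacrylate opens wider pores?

No, I can offer that only as a possibility. Wider pores alone would not let large tracers overtake small ones, and residual charge or imperfect diffusion subtraction might contribute. The blend also contains less gelatin and may crosslink differently.

Even the pattern differs between labs, so I will check it with 3 and 70 kDa dextrans in adjacent channels. Because the smaller can understate the blend's benefit roughly threefold, my recommendation will rest on the carrier-sized tracer, and the report will leave the cause open.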